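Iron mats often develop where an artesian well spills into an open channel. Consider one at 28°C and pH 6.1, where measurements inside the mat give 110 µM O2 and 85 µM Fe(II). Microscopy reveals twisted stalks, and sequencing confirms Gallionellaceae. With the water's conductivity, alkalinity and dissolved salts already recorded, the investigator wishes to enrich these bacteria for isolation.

Reproduce field chemistry where the cells will collect. In liquid, they settle with their oxides, so a floor made entirely of FeS leaves them almost without oxygen. Semisolid medium holds them up, but better suits populations living below about 25 µM O2.

1. Match the medium's Na, K, Mg and Ca to the well. Include 0.2 mM ammonium, 0.3 mM phosphate, vitamins and trace metals. Adjust pH and alkalinity with bicarbonate and CO2 after autoclaving.
2. Solidify 1.5 mL of medium with 0.5% agarose in a 10 mL tube.
3. Holding it at 45°, set 0.6 mL of autoclaved plug mixture (equal parts FeS suspension and medium, with 1.3% agarose) against one wall. Preserve an FeS-free shelf alongside, since this is the essential feature.
4. Overlay with 4 mL of agarose-free medium, leaving an air headspace.
5. Follow shelf O2 by microelectrode and Fe(II) colorimetrically in blanks for two weeks. Alter liquid depth or plug size if they miss field values.
6. Grow 10^-4 to 10^-6 mat dilutions in darkness at 28°C for 14 days, then screen shelf deposits by qPCR before diluting further.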